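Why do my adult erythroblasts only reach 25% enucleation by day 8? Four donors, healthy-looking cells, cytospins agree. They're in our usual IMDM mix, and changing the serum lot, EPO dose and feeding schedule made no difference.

Most likely it's the IMDM, which can limit enucleation at day 8 of differentiation even in healthy cells. Human plasma-like medium (HPLM), whose nutrients and salts are closer to blood, can roughly double it. The gain may vary with your protocol, so split three donors between the two, matching supplements, density and feeding.

IMDM cultures often peak later, so also keep one fed and count every two days until day 14.

If neither helps, suspect SCF or dexamethasone carried over from expansion. Wash twice at the switch and leave both out. Next, check iron supply, particularly if the pellet is pale, and use 500 µg/mL holo-transferrin. Overlong expansion can also reduce enucleation, so try switching three days earlier.

Test these side by side, comparing reticulocytes per cell seeded and excluding free nuclei from your counts. If nothing helps, scale up and enrich the reticulocytes through a prewetted leukoreduction filter.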